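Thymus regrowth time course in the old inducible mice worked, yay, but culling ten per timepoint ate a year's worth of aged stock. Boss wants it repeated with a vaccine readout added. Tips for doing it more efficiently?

The big saving is to image the same mice repeatedly, then vaccinate those animals and cull once. You already have the terminal time course, so about 30 aged mice could cover the repeat if most induced mice regrew.

1. Start with 12 to 15 induced mice and as many inducer-treated littermate controls, plus six to eight young ones. Divide the induced number by the fraction that regrew at your late timepoints. With epithelial Myc, that may be only a third despite good reporter expression, meaning at least 36 to 45 induced mice. Check those numbers against the variability of the vaccine response, which will be noisier than thymus size, and allow about 15% for age-related losses.

2. Follow the thymus by high-frequency ultrasound, around 30 to 40 MHz, which takes 10 to 15 minutes under isoflurane. Baseline, mid-regrowth and plateau, chosen from your existing curve, should suffice. MRI costs more but is better if fat obscures the borders. Validate either against thymic cell counts in mice already due for culling. If only some regrow, fix a size cutoff before vaccinating and analyze enlarged, unenlarged and control mice separately, alongside the pooled comparison, which dilutes any benefit.

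3. Take a small bleed monthly for absolute naive CD4 and CD8 counts, plus recent emigrants if you have a reporter. If you can't get imaging, these bleeds and final thymus weights make a decent fallback.

4. Vaccinate once naive counts have risen, probably six to eight weeks after size plateaus, because the periphery lags. Use one vaccination timepoint, since each mouse gives only one primary response.

5. Work out the dose and assays in young mice, then check in a few spare old ones that the response is reduced but measurable. In the study, measure blood tetramers around day 7 and antibodies before vaccination and at days 14 and 28.

6. Finish size measurements before vaccinating, since adjuvants can transiently shrink the thymus. At the cull, weigh it, use one lobe for flow and one for histology, and freeze serum and splenocytes.

Run two staggered batches with every group in each, so one bad day can't sink the study. To restock, set aside surplus littermates now, and use purchased aged wild types for pilots so the transgenics go only into the real experiment.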